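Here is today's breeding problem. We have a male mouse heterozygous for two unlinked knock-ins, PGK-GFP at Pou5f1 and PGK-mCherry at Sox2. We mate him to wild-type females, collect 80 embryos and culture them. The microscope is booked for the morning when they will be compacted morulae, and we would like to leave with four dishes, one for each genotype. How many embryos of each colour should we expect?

A knocked-in PGK reporter can become visible when its host gene turns on strongly, even though it has its own promoter. That means around the 8-cell stage at Pou5f1, but only in blastocysts at Sox2. If you answered twenty of each, you assumed that PGK is always on.

Take each locus separately and write p = t × d. Here t is transmission, one half, and d is the fraction of carriers you can detect. In morulae, d is near one for green and near zero for red. Multiply the probabilities across the two loci and you get about forty green embryos and forty dark ones. Half of each group carries an invisible red allele.

So move your booking to about embryonic day 4.5, when four equal classes should appear. Check that each colour marks about half the embryos.

This rule rests on qualitative evidence from two loci, and fluorophore brightness and maturation may contribute. Before trusting your dishes, follow some embryos individually beside wild-type controls, and then genotype them.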